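Can a score fall while the thing it measures stays put? In super-resolution imaging, it probably can. A scarce membrane protein gives so few labelled molecules and photons that noise is likely to dilute its correlation with a membrane marker. It then seems less associated simply because there is less of it.

In learning experiments, it certainly can. Exploration is counted as choosing the poorer option, which after a reward switch is usually the familiar one. People with weaker habits therefore seem less adventurous. Each measure has a second input that can differ between groups.

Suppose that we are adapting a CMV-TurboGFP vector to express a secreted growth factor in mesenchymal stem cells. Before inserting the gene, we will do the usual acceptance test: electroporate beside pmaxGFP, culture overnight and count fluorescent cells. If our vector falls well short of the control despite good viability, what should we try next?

The second input here is light per cell. Like the scarce protein, a faint reporter is poorly detected, and like habit, it shifts a count that we would attribute to something else. Substituting TurboGFP for its aggregating relative in pmaxGFP lowers percent positive along with brightness, so we might abandon a serviceable vector. Equalise the reporters before redesigning anything.

1. Transfer our reporter and its translation start context into the control backbone.
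2. Electroporate equimolar amounts of our vector, the new construct and pmaxGFP, gating on a nonfluorescent plasmid.
3. Repeat on separate days, comparing percentages and intensities within each day.
4. If ours trails the new construct, test its promoter and intron. If they match and both trail pmaxGFP, blame the insert and keep our vector.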